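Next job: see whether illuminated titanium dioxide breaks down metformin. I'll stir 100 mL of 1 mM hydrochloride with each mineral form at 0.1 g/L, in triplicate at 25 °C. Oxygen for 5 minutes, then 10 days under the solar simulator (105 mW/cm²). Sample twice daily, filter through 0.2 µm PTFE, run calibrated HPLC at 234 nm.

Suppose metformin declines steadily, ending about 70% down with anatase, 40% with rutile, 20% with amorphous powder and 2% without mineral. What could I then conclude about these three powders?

The HPLC peak tells me how much metformin remains dissolved in the filtrate, so I have to ask whether it could fall this far with no breakdown. Metformin might stick to the powder and be filtered out. Each vessel holds 100 µmol, about 13 mg as free base, against just 10 mg of mineral. A 70% loss would require anatase to hold nearly its own weight of drug. At roughly 100 m²/g and two molecules per square nanometre, a full monolayer takes only about 3 µmol, or 3%. A very porous amorphous powder might reach roughly 10% at full coverage, but this hydrophilic cation is unlikely to approach that on a nearly neutral or positively charged surface. Adsorption should also give an early drop and a plateau, whereas this decline continues for ten days. A dark suspension would measure the small contribution, which matters most for the amorphous powder.

Could light alone do it? Metformin barely absorbs at solar wavelengths, and the mineral-free vessels lose just 2%, despite receiving the same light and filtration.

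I also wonder whether products that retain the biguanide group could absorb at 234 nm and coelute with the parent. That would hide some loss, so it cannot create the decline, and it would have to be large and very different between powders to reorder such widely spaced results.

I would conclude that all three powders promote metformin breakdown under illumination, almost certainly by photocatalysis, in the order anatase, then rutile, then amorphous. That ranking applies to these powders at equal mass under this lamp, so it includes their differences in surface area and dispersion as well as crystal form. The percentages describe loss of the parent compound and do not establish complete mineralization.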